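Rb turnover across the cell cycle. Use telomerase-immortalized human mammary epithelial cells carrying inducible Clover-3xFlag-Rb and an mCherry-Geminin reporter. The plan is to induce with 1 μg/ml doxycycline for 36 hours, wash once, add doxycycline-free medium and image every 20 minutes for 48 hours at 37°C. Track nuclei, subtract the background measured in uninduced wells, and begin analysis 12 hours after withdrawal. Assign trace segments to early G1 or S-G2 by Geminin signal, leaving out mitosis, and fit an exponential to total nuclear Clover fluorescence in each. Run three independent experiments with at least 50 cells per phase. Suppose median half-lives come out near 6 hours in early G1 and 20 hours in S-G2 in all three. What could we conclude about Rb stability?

Let's start with what sets the slope. We measure total nuclear fluorescence and leave out mitosis, so neither growth nor division dilutes the signal within a segment. The half-lives correspond to loss rates of about 0.116 per hour in early G1 and 0.035 in S-G2. Could the method create that gap?

First we should consider continued synthesis, since one wash can leave some doxycycline and the mRNA takes time to disappear. For a true 6-hour half-life to look like 20 hours, new fluorescence would have to replace about 70% of the loss in S-G2 while contributing little in G1. We have waited 12 hours, enough for Clover maturation and much of the mRNA decay. Any remaining expression might roughly double after DNA replication, but S-G2 cells also hold more protein. Residual synthesis could lengthen both estimates, but is unlikely to produce this contrast.

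Next we have the readout and fitting. Bleaching acts at about the same fractional rate in both phases, so it adds to both rates without creating a gap, and nuclear pH changes too little to matter much. Early G1 traces are shorter and dimmer, which makes their fits noisier. Still, over four hours we are comparing a 37% fall with a 13% fall. Background or segmentation errors would need to be large and consistently phase-specific, and nuclear reimport after mitosis would tend to hide G1 loss. Inducible nuclear Clover alone would be a useful check, but we have little reason to expect it to show a threefold difference.

We can therefore conclude that tagged Rb is turned over roughly three times faster in early G1 and is stabilised by S-G2. We should report 6 and 20 hours as apparent half-lives of the induced fusion. Endogenous Rb probably follows the same pattern, although this experiment does not measure it or identify the degradation mechanism.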